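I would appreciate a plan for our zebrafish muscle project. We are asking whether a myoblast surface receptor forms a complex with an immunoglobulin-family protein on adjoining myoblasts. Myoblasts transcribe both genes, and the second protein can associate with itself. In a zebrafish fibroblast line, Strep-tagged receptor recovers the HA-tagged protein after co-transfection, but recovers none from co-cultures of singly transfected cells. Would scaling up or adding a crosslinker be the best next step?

Change what the receptor cells express first. A myoblast probably carries both proteins, and the receptor may need a resident copy of the partner to engage one across the gap. Self-association makes that more plausible. Neither extra material nor crosslinker can stand in for that copy.

Begin by checking your fibroblasts for native partner. Then build a Myc-tagged partner to complement the HA version, keeping both tags cytoplasmic and clear of binding motifs. Reserve HA strictly for the neighbouring population, and keep receptor and HA levels similar across these dishes.

| Dish | First population | Neighbours |
|---|---|---|
| Original | Receptor | HA-partner |
| Key test | Receptor + Myc-partner | HA-partner |
| Bead background | Myc-partner | HA-partner |
| Antibody check | Receptor + Myc-partner | Empty vector |

Detach and combine the cells roughly a day after transfection, and use 48 hours of co-culture as a starting point. Keep some of each key-test population in separate dishes too, and pool them only after lysis to reveal complexes formed in the extract.

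Capture the receptor, then probe inputs and eluates for Strep, Myc and HA. Calculate eluted HA divided by eluted receptor. Do not count Myc as evidence of association between cells, because it shares a membrane with the receptor. Accept a signal only if it exceeds both the antibody check and the pooled extracts, with no bead background.

A signal in the key test alone supports a complex between cells that requires partner in the receptor cell. A signal in the original dish as well means that the added copy is dispensable. If both are blank, report that you could not detect the association in these conditions.

This behaviour has only limited, qualitative support from overexpression, so your own comparison must settle it for this pair. A positive could reflect one partner molecule bridging to another, and it would not show that developing muscle needs the complex.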